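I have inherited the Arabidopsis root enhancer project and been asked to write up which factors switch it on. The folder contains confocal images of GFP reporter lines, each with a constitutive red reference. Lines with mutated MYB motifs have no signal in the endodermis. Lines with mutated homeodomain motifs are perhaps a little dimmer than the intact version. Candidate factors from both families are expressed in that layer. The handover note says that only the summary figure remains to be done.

Can I draw that figure yet? A dark root tells me the MYB motifs are needed, but they could be needed to hold off a repressor. If that repressor uses the homeodomain motifs, removing those alone would do little, since it is already neutralized. That fits this folder as well as two activators would. A MYB knockout could go dark either way.

So I need plants with both motif sets mutated. I'll check the edits for overlapping sites, then image all four constructs together, using several independent lines each and scoring endodermal GFP relative to red.

I want two differences: homeodomain mutant minus intact, and double minus MYB mutant. If only the second is clearly positive, I'll infer that the MYB motifs counter repression, possibly while also activating. If both are positive, I have ordinary repression opposing activation. If the double stays dark, activation remains plausible, though another repressor could be involved.

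I don't know how often this happens in plants, so I have to test it. Until then, both roles stay open, and my labels will name motifs only.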